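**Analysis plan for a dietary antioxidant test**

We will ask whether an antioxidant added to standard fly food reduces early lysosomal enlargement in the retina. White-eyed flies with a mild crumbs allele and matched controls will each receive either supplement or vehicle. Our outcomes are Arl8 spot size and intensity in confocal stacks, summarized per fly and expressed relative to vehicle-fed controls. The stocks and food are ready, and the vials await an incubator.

House every group for five days under 12-hour days at 2,100–2,500 lux, with fully dark nights. Enlargement depends on light, so dimming the lamps to protect unpigmented eyes could leave nothing to rescue. Continuous light also hides the difference, because controls develop clusters.

Before estimating any supplement effect, we will confirm Arl8 rows in vehicle-fed controls, and enlarged compartments with intact rhabdomeres in vehicle-fed mutants. These retinas should tolerate ten days of this cycle. Because the settings rest on one allele, any additional mutant will get its own pilot of brightness, duration and rhabdomere integrity.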